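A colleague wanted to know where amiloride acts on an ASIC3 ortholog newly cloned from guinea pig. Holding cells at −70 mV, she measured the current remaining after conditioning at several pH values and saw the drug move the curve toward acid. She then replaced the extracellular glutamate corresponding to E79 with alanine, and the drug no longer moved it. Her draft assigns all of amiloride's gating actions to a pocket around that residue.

Mutating a candidate residue is the natural first move, but a lost effect can reflect disrupted desensitization with binding intact. She should overlay the drug-free mutant and wild-type curves. A baseline displacement of around half a pH unit would seriously weaken her inference.

The main missing experiment is a voltage comparison in wild type. Amiloride's midpoint shift in ASIC3 largely fades at positive voltage along with pore block, while its other gating actions remain. Her ortholog needs its own test.

At −70 and +50 mV, she should step from pH 8 into 20-second conditioning, with and without drug, then into drug-free pH 6. She needs matched calcium and internal solutions, concurrent controls, 0.05–0.1-unit spacing near the midpoint, and a check with longer conditioning. Fitting normalized peaks to 1/[1 + 10^(n(pH50 − pH))], with n unconstrained, gives each shift.

Block, decay time and the pH 7/pH 6 current ratio each need the same voltage comparison. A shift that fades with block would implicate the pore without excluding additional sites.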